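Turning something off often just turns it down, and a sensitive system responds to what is left. Give yeast a potent toxic enzyme under a sugar-controlled gene switch, and growth can suffer even with the switch off. Probably a few molecules get made anyway, each damaging many targets. You need cells without the gene to see this.

Or block a cell's calcium channels with a mutant subunit. The standard entry assay goes flat, but calcium oscillations continue, probably on an influx too small to register. Removing the channels altogether shows what zero really looks like.

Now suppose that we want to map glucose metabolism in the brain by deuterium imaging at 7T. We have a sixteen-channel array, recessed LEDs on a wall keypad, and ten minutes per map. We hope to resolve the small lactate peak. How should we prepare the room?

The keypad offers another "off" that may leave something running. It corresponds to the gene switch, live lamp drivers to the probable leak, and our receiver to the responsive cell. Noise at 46 MHz could bury the lactate, even where proton images look perfect.

Our version of deleting the gene is opening the lighting circuit breaker, which may be in the technical room. Get facilities' approval, with safety systems still available. Then measure phantom noise several times with lamps on, keypad off and breaker off. Judge against breaker-off, because interference present in both other states escapes a comparison between them. Unless the keypad does just as well, keep that breaker off throughout every acquisition.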